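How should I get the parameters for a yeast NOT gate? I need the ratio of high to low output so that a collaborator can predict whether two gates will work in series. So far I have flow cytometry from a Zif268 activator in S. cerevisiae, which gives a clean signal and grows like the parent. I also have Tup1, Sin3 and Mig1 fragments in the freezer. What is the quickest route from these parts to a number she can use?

The usual shortcut is to put a repression domain on your proven Zif268, but it may leave you with no cells to measure. Direct fusions to Tup1 or the Sin3 C-terminus can prevent pickable colonies even when moderately expressed from a centromeric plasmid. The suspected cause is silencing at chance genomic copies of the nine-base site. Using the Mig1 C-terminus can permit growth but split the cells into on and off populations, whose average would mislead your collaborator.

Build the gate on TetR, which has a 19-base operator and tolerates these domains. Express TetR, a linker with an SV40 nuclear localisation signal, and Tup1 from the HAC1 promoter. Put four tet operators in a TEF1 reporter.

After subtracting autofluorescence, divide that reporter's signal without repressor by its signal with repressor. Expect something around a hundredfold or more, report any bright minority separately, and check reversal with 50 µM tetracycline.

The growth evidence is slim, so confirm normal colonies in your own strain. Do the same for whichever DNA-binding domain the second gate uses.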